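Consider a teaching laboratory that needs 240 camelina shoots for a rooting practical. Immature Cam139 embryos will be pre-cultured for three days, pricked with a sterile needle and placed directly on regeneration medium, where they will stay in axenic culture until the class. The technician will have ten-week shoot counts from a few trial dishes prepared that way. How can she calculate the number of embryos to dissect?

Begin with what produces a count. Each embryo receives some combination of wounding, media and handling, and yields on average r shoots under that combination. A batch of N embryos then gives about N × r shoots. A pilot estimates the right r when its treatment matches that of the batch.

The match fails when production embryos are pricked and inoculated with Agrobacterium while pilot embryos are only pricked. For Cam139 with LBA4404/pSB1, unselected regeneration is then more than twice the pilot's value, and a deduction for infection widens the error. It remains open whether the bacteria or the media and handling of inoculation are responsible.

These classroom embryos go straight from the needle to regeneration medium. They meet neither the bacteria nor the inoculation procedure, so neither explanation applies, and the ordinary uninoculated pilot measures the right quantity. The calculation follows in four steps.

1. Prepare replicate dishes with the same embryo stage, needle, number of pricks, media and transfers as the class batch.
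2. At ten weeks, divide total shoots S by starting embryos n, giving r = S/n. Keep dead and unresponsive embryos in n, since the class batch will have its share too.
3. Set N × r equal to the target, so that N = 240/r, and round up.
4. Work out r for each dish as well, and use a value toward the low end to provide a margin against ordinary variation.

If r were 1.2, for example, she would need 200 embryos, and a cautious value of 1.0 would raise that to 240. No term for infection damage or for an inoculation boost enters the formula. Nor is there a hygromycin estimate to make, as no transgenic plants are wanted.

She should run the trial dishes as planned and dissect 240/r embryos, plus her margin.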